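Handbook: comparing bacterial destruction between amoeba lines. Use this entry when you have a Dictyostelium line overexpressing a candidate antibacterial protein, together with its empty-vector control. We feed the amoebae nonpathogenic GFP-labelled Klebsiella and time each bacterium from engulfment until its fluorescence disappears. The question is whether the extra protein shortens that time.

1. Slow the control first. Sparse cultures destroy Klebsiella within 3–5 minutes, leaving almost no room to see improvement. Harvest controls at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL, and adopt the lowest density giving 15–20 minutes' median fluorescence survival with normal movement and feeding. Always calibrate, because the effect is known from only one strain pairing.

2. Match harvest densities, since a denser control makes the test line look faster. Seed each at target density / 2^(t/d), where t is growth time and d is its doubling time.

3. Wash amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol, and add one amoeba per three settled bacteria.

4. Image every 30 seconds for two hours. Take five planes 3 µm apart so that defocusing cannot mimic destruction.

5. Score about 30 bacteria per line in each of eight experiments, which are your replicates. Build Kaplan–Meier curves, censoring bacteria that remain fluorescent.

6. Calculate 100 × control area / test area under the curves over 0–75 minutes. Provided uptake is similar, values above 100 indicate faster destruction in dense cultures.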